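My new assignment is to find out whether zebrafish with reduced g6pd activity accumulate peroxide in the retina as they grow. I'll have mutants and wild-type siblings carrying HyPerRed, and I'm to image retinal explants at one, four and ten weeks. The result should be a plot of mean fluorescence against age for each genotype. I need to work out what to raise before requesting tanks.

Fluorescence tracks peroxide only while the sensor is present and working. Anecdotally, HyPerRed goes dark in fly neurons after weeks of pentose phosphate knockdown, with controls fading less. That isn't established in fish, but it would make my mutants look deceptively unstressed.

I'll raise extras for a late lipid oxidation stain, and pilot ten-week retinas beside sensorless ones at matching settings. Both genotypes must exceed background and respond reversibly to oxidant at each age. If they do, I'll plot everything. If not, I'll mark those samples unmeasurable and bring imaging forward.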